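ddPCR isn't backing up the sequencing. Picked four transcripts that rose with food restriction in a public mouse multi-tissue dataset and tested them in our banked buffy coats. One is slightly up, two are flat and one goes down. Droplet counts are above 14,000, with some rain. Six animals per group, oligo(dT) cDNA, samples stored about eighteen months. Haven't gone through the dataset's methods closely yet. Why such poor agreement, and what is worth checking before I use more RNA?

My best bet is that the dataset and your samples represent different biology. Transcripts that rise in liver, fat or muscle often stay flat or fall in leukocytes, and many multi-tissue datasets contain no blood. Food restriction can also mean anything from an overnight fast to months of reduced calories.

Before using more RNA, read the methods for tissue, regimen, sex, age and sampling time relative to feeding. Then plot your four genes per animal in blood, or spleen as a rough substitute. If they don't rise there under a regimen like yours, choose new candidates from a matched leukocyte dataset. If yours was a 24-hour fast, PPARα targets such as Cpt1a and Plin2 can stay flat or fall in mouse mononuclear cells, where a drop in Srebf1, Insig1 and Scd1 may be a better control. This varies between labs and may not extend to buffy coats, so check it on leftover cDNA.

Next I'd suspect cell composition and normalisation. Restriction shifts circulating lymphocytes and monocytes, and buffy coats carry variable amounts of reticulocyte and platelet RNA. Check any blood counts you have, and whether your reference genes differ between groups per nanogram of input. Use two or three stable references, since ddPCR doesn't correct for input or reverse transcription. Look at confidence intervals too, because six per group can easily miss a 1.3-fold change.

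RNA quality comes third. Eighteen months at minus 80 °C is usually fine for purified RNA, but unstabilised buffy coats degrade on thawing, and oligo(dT) then underrepresents sequence far from the poly(A) tail. Check existing traces and amplicon positions. If RINs are below about 7, add random hexamers or use assays near the 3′ end, and thaw remaining samples directly in lysis reagent. Your droplet counts are fine, and the rain only matters if moving the threshold changes the conclusion.

If the candidates survive these checks, use leftover cDNA to measure Ptprc and a diluted globin assay as a rough composition check. The best fallback is banked tissue from the same mice that matches the dataset. A rise there would show that your assays and restriction worked, and that blood simply responds differently.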